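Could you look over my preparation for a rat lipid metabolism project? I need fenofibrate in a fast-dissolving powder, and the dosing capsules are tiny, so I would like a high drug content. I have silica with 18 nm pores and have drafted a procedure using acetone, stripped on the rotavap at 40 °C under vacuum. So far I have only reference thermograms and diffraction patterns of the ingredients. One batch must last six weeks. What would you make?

The most valuable change is to boil off the solvent at atmospheric pressure and save the vacuum for final drying. Stripping at 40 °C can leave crystals and markedly slow release, probably because the cool solution saturates before the drug has entered the pores. A hotter bath under the same vacuum will not help, since the liquid still boils cool.

1. Dissolve 2.4 g of fenofibrate in 100 mL of ethyl acetate and add 5.6 g of silica. Solvent matters less than temperature, but powder made from boiling acetone can deteriorate in storage.
2. Rotate at about 50 rpm with the system vented and the bath hot enough to boil the solvent at 77 °C. Allow up to about half an hour for the visible liquid to go.
3. Now reduce the pressure below 10 mbar for 30 minutes. The best temperature for this stage is unsettled, so record yours, and measure residual solvent before dosing.
4. Examine the powder by calorimetry and X-ray diffraction. Melting near 80 °C points to external crystals, and melting at 60–65 °C to confined ones. Diffraction may pick up traces that calorimetry misses.
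5. Follow dissolution for two hours under non-sink conditions, meaning with too little medium to keep the drug well below saturation. Nearly amorphous powders can release very differently, and the long run reveals precipitation.
6. Store some powder in closed vials for your six weeks and repeat these measurements.
7. Fix the loading last. With your pores, 20–30% is a sensible range, so stay at 30% if it passes. However small the capsules, expect recrystallization during storage at around 35% and crystals from the outset at around 40%.

This advice rests on limited laboratory experience with one silica. Make a small batch at 40 °C as well, with the same solvent and loading, to confirm the benefit with yours.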